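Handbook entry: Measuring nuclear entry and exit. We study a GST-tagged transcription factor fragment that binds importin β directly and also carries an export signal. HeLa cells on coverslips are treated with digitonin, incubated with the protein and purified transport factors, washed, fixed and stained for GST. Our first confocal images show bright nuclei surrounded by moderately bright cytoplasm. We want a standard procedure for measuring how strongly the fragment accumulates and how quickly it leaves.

Put 0.01% Triton X-100 in both transport mixes. Without a blocker, cargo can cling to cytoplasmic remnants through the washes, understating import and mimicking export. Do not drop the detergent for fear of leakage. At about 0.16 mM, below its critical micelle concentration, it can leave nuclei closed to antibodies.

1. Permeabilize with digitonin and wash out the cytosol. Dilute Triton from an intermediate stock, because an overdose opens nuclei.
2. Compare no blocker, 1% BSA and 0.01% Triton with identical imaging and processing. Triton may be slightly cleaner, but the evidence is qualitative and narrow. Use the full 10 mg/mL BSA, since 1 mg/mL may not suffice.
3. Check the envelope after the full incubation by staining for PARP without the usual permeabilization. Nuclei should stay dark, while a 0.25% Triton control should stain. Adopt the cleanest condition that passes. If nuclei leak, lower the Triton or use BSA.
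4. Test a cargo-sized dextran, because antibodies only probe a barrier near 150 kDa.
5. Load nuclei for 60 minutes at room temperature in transport buffer with 1 µM each of cargo, importin β1 and NTF2, 2 µM Ran, an energy-regenerating system and 0.01% Triton. Classical localization signals also need importin α. Loading can work without leptomycin B. Wash and fix the import samples.
6. For export, wash unfixed loaded cells and add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and 0.01% Triton. Fix at successive times to follow the loss.
7. Confirm that import needs receptors and energy and that cargo stays inside without export factors, to distinguish transport from leakage.
8. Measure at least 30 cells per condition, because cells vary. Report nuclear-to-cytoplasmic ratios for import and nuclear cargo divided by DNA stain for export.

Revalidate for other cells, directly labelled cargo, more detergent, or warmer or longer incubations. Omit Triton when background is negligible or when studying membrane proteins or passive permeability.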